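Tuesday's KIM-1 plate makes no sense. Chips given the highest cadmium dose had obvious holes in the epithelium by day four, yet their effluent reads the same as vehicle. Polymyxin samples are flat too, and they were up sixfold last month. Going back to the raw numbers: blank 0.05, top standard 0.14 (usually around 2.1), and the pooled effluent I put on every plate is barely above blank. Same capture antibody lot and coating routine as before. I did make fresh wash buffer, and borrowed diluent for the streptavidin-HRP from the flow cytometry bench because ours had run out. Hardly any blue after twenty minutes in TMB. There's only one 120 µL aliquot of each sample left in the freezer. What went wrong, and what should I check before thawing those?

The borrowed diluent almost certainly did it. Flow cytometry buffers often contain sodium azide, which inhibits HRP. With the top standard and pooled control both dead, this is a failed plate and says nothing about cadmium or polymyxin. Less likely causes are a mistake in the new wash buffer (including azide in the stock), degraded conjugate or TMB, or omitted detection antibody.

Leave the samples frozen and check in this order:

- Read the diluent label or ask for the recipe. Even 0.02 to 0.1% azide is enough. Check the wash buffer recipe too, normally PBS with 0.05% Tween 20 at pH 7.2 to 7.4.

- Dilute the streptavidin-HRP to working strength in the borrowed diluent and in fresh azide-free diluent, typically 1% BSA in PBS. Leave for twenty minutes, then add 10 µL of each to 100 µL TMB. Rapid blue with only the fresh diluent confirms it. If neither turns blue, try new TMB, then new conjugate.

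- Run a few strips with blank, standards and pooled effluent using the correct diluent, comparing Tuesday's wash buffer with a remake. If both fail despite active HRP, replace the detection antibody and then recheck the coating.

Thaw the samples only when the top standard is back near 2.1 and the pool is in its usual range. Discard any conjugate diluted in the borrowed buffer.

At 100 µL per well, 120 µL won't give neat duplicates. If previous readings allow it, dilute 55 µL with 165 µL of assay diluent for duplicates at fourfold dilution, and keep the remainder cold for a repeat. If vehicle samples usually sit near the bottom of the curve, dilute only twofold. Polymyxin samples may need more dilution.

If the highest cadmium dose still reads low on a valid plate, look at earlier collections and lower doses, since lost cells can't shed KIM-1.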